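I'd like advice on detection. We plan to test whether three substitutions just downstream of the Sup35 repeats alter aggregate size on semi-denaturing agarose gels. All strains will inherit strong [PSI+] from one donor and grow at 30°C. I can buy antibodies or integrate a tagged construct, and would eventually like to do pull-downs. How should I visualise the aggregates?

Different prion variants would be the usual concern, but your common donor gives every strain the same starting point.

The choice that matters is whether your label is present while the structures are forming, because then it can help shape them. The live stain SiR-actin can distort the cell outlines it's used to measure, probably by stabilising actin filaments.

Your equivalent would be the usual tagged NM fragment. It erases the size increase from a deletion in this region, even at single copy, under the native promoter and with the same mutation. Your substitutions may escape that, but a real effect could read as none.

So first blot tracer-free wild type and mutants with a Sup35 antibody, at matched protein levels. For pull-downs, put a small epitope between M and C in full-length Sup35 carrying each substitution. Run tagged and untagged pairs together, and keep each construct only if it preserves the direction and approximate size of the difference.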